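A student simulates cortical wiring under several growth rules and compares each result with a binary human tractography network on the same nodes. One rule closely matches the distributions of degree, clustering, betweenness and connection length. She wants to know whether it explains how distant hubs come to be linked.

**What would a quick yes get wrong?** It would treat matching distributions as evidence of correctly placed long connections, when nearly all could be misplaced.

**Why would the score miss that?** The largest distribution gap, max(KS), responds more to length-matched moves of short edges, through clustering. Moving long edges registers less but displaces hubs more.

**What should she measure?** She should divide shared edges by empirical edges separately below 30 mm, from 30 to 90 mm and above 90 mm, then check hub placement by correlating nodal degree ranks.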